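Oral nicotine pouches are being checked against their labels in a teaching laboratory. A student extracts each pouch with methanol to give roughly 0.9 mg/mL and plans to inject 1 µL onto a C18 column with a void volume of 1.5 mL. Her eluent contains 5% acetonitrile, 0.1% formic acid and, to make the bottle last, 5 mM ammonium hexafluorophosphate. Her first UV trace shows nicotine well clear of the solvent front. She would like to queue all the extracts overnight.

Question 1. Do the small injection and good retention show that she is ready?

They do not. The injection is 1/1500 of the void volume, or about 0.07%, which ordinary rules would allow. However, acid alone barely retains nicotine, so this separation depends on hexafluorophosphate, a chaotropic counterion. When it is dilute, even that much methanolic sample can distort the peak, and the distortion can change with every injection. One possible reason is that the plug delivers strong solvent and several millimolar base without any of the counterion. Conformers stabilized by the counterion have also been suggested, and the matter is unresolved.

Question 2. What should she change, and in what order?

She should first stop economizing on salt and use about 20 mM in the aqueous component, keeping the acid and acetonitrile as they are. At that level, 1 µL of methanol is generally tolerated. Next, she should prepare pouches and standards in mobile phase if recovery allows, particularly if she ever wants larger injections. The extra salt will lengthen the run, and she can shorten it again by raising the organic fraction or the temperature. If she can change neither salt nor solvent, she should halve the injection to 0.5 µL.

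Question 3. How can she tell whether the revised method is dependable?

She must test it, because the boundary between 5 and 20 mM is unknown and other column brands may behave differently. She should inject her most concentrated extract about six times, with the solvent and volume she will really use, and lay the traces over one another. Shoulders, widths and tailing must agree as well as areas. If they do not, she should compare methanol and mobile phase at the same nicotine load, then inject that same mass in different volumes, which separates a solvent effect from overload. Any second peak needs a UV spectral comparison before she calls it an impurity. Once the traces match, she can start the queue.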